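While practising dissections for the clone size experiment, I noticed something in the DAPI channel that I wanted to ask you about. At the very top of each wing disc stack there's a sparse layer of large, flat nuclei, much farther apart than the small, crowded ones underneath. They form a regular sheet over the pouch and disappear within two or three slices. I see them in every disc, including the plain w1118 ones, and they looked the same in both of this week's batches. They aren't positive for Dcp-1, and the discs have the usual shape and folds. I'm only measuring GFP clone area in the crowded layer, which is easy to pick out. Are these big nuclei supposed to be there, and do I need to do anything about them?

Yes, they're supposed to be there. They are the nuclei of the peripodial membrane, a normal part of every wing disc. The disc is a flattened sac, with thin, squamous peripodial cells on one side and the tall, tightly packed columnar cells of the disc proper on the other. Each peripodial cell spreads over a large area, which is why the nuclei look big, flat and widely spaced, and why you pass through them in two or three slices.

You don't need to change your dissection or staining, and the crowded layer is the right one to measure. Just keep the peripodial signal out of your measurements, because GFP clones can arise there too. In a projection of the whole stack, one could look like an extra clone or make an underlying clone seem larger. A simple routine avoids this:

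1. Scroll through the DAPI channel and find where the crowded nuclei begin. Do this for each disc, since the depth varies with mounting.
2. Measure in a single plane or a small projection within that layer, using the same rule for every genotype. In Fiji, Image > Stacks > Z Project lets you set the start and stop slices.
3. If a GFP patch is ambiguous, check which nuclei it belongs to in the original stack or with Orthogonal Views. This is most useful towards the edges of the pouch, where the tissue curves and both layers can appear in one slice.

The big nuclei are also a handy guide to orientation, because the peripodial membrane overlies the apical surface of the disc proper. If they come first as you focus in from the coverslip, you are imaging from the apical side. If they ever turn up at the bottom of a stack, that disc has simply been mounted the other way up. Keep mounting them as you are now, so that your clones are all imaged at a similar depth.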